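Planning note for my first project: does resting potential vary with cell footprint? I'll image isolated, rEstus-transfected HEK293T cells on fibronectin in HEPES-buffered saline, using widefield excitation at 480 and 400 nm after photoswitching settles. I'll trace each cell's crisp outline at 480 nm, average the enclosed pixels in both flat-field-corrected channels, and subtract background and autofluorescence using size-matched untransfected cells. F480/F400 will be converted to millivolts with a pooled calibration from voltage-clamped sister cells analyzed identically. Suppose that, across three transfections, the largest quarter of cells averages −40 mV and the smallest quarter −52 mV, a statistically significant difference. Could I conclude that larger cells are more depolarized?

We have a 12 mV difference inferred from a fluorescence ratio, so we need to know whether footprint could move that ratio at a fixed voltage. Violet light photoswitches the sensor, but we wait for that to settle. Illuminated HEPES can generate peroxide, but mainly with a photosensitizer such as riboflavin, which plain saline lacks. Autofluorescence matters more in thin, dim cells, and our size-matched subtraction addresses that. Fibronectin can affect channels through integrins, but the resulting voltage change would be real under these culture conditions.

Now we consider where the sensor goes. An overexpressed membrane protein also sits in the ER, Golgi and endosomes, where it fluoresces without following plasma membrane voltage. A crisp outline shows that some reached the surface, but by averaging all enclosed widefield pixels we collect the internal pool too. Each cell's ratio therefore mixes a responsive signal with an unresponsive one, and their proportions set both the slope and offset of its calibration.

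Could those proportions track footprint? Quite plausibly, since growth and spreading change surface-to-volume ratio, membrane trafficking and how much of the cell lies in focus. For illustration, if internal sensor reads like 0 mV and the response is roughly linear, a cell at −52 mV would read −40 mV if about a quarter of its surface signal were replaced by internal signal. We don't know the actual size or direction of the bias, but nothing here excludes one that large.

Analyzing the clamped cells identically only corrects for the average mixture, because we pool them into one curve. Three transfections would reproduce a size-dependent bias, so significance doesn't help either.

We therefore can't yet conclude that larger cells are more depolarized, because sensor distribution could account for the difference. We should split the clamped cells by footprint, adding cells if the extremes are sparse, and convert each quartile with its own size-matched calibration. If the gap survives that, we can reasonably attribute it to voltage.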